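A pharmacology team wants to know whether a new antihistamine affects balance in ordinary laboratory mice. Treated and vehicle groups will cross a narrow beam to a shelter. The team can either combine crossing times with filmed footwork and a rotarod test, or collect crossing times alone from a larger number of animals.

**1. Which design should the team choose, and why?**

It should combine the measures. Motor-impaired mice can cross faster than controls, as is known in the BACHD and young N171-82Q models of Huntington's disease. That outcome varies between labs, and with a drug it is a possibility to check on the team's own equipment. More animals would sharpen the time estimate without showing what it means.

**2. How should the check be done?**

A scorer blind to treatment records time, pauses, slips, slides and falls. The same mice take the rotarod test, because slips alone can miss impairment. All comparisons are two-sided. If treated mice are quicker, the team reanalyzes without sliding trials, then separately with pauses deducted, to see whether either removes the difference.

**3. Suppose that treated mice cross sooner, slip more and fall from the rod earlier. What should be reported?**

Time alone would have wrongly cleared the drug, since speed indicates good coordination only when the other measures agree. The team should report impaired motor performance.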